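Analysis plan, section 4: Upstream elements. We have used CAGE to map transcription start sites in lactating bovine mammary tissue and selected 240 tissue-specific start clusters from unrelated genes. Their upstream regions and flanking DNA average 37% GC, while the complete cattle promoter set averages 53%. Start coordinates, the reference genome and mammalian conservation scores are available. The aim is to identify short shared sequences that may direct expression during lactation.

CAGE peaks arise from capped RNA ends, and selecting tissue-specific peaks often selects GC-poor promoters. A background matched to these makes real AT-rich sites look ordinary, so discovery may miss them. We will therefore run identical MEME searches against flanking DNA and against all cattle promoters, then merge the candidates. Composition will be controlled afterwards by testing enrichment over dinucleotide-preserving shuffles, excess over an equal adjacent upstream window, and conservation relative to other promoter bases. Motifs passing all three after multiple-testing correction will take priority, and we will plot positions before rejecting others.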